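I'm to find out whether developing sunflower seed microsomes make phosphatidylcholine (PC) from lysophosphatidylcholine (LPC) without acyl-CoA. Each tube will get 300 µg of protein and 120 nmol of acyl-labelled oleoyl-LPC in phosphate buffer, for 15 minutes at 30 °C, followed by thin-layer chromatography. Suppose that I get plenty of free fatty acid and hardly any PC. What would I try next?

My instinct would be to add substrate, but I'd already be feeding the system heavily, with no lighter dose for comparison. Wanted output often peaks at moderate input, beyond which other processes gain ground. Microbes engineered to turn an acid into an alcohol can yield more with a slower first enzyme, possibly because less harmful aldehyde builds up.

My input is 400 nmol of LPC per mg. Safflower microsomes hold only about 14, and a large excess can switch their main product from PC to fatty acid. The evidence is thin and the reason unknown, so for sunflower this is only a suspicion. Still, I could end up declaring a working pathway absent.

So I'd match the dose to the membranes' own LPC. I'll isolate that band from an extract and quantify its methyl esters by gas chromatography with an internal standard, giving E nmol per tube. Then I'll add an amount A of 0.5, 1, 2 or 5 times E. If dose is to blame, PC's share should recover at the low end. I'll count labelled diacylglycerol with PC, its probable source, and multiply the stock specific activity by A/(A + E) before calculating amounts.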